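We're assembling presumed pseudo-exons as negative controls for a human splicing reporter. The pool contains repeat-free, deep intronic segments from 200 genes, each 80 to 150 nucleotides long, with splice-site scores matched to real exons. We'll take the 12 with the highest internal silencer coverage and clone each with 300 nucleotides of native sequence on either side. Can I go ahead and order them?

One might fear that these controls would be skipped merely for having bad splice sites, but you've matched those.

The weaker point is selecting extremes on an absolute scale from many different environments. Doing so partly selects extreme environments, and says little about whether a thing differs from what lies around it.

Your top 12 may simply come from silencer-rich regions. One could have plenty of silencers and still have far fewer than the flanks you're cloning with it. That pattern is typical of a real exon, so you could be buying a poor negative control.

Pseudo-exons mostly resemble their surroundings, and contrast distinguishes them from exons better than internal density does, particularly with silencers. Before ordering, find the fraction of positions covered in each segment, De, omitting three nucleotides at either end. Find Di from 100 nucleotides of each flank together, beyond the nearest 20 upstream and 6 downstream. Compute (De − Di) / max(De, Di) for silencers and enhancers separately. Established exons average about −0.4 and +0.25, respectively. Pick segments scoring zero or above for silencers and zero or below for enhancers, then confirm that the reporter skips them.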